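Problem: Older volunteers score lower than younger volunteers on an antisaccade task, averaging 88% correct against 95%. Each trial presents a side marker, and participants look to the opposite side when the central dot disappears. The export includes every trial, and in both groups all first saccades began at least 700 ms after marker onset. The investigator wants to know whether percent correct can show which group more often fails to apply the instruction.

It can. Averages mislead when they blend guesses, reflexive capture and rule lapses in proportions that depend on response timing. Capture is strongest about 100 ms after the cue in macaque gap tasks and urgent human tasks, while reflex-like errors in non-urgent human tasks often fall at 160–250 ms. Studying capture calls for a fixation-offset go signal that can precede the cue, retention of fast responses, and curves of accuracy against cue-to-saccade time.

Here, no saccade began before 700 ms, and no trials were removed. Both groups were responding well beyond those periods, so their percentages already estimate plateau accuracy.

Proceed with the usual analysis. Calculate correct / (correct + errors) for each participant, subtract it from one to get the lapse rate, and compare groups with participants as the unit of analysis. Report the difference and its confidence interval as a difference in applying the instruction.

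Timing findings are mixed across laboratories, so confirm in passing that accuracy is similar in the earlier and later halves of each group's latency range.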